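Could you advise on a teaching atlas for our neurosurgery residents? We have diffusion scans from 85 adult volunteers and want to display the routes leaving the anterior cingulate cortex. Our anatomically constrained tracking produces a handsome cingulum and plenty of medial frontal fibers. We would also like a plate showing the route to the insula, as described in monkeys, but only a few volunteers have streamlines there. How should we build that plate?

Most people would add seeds, but extra streamlines get diverted by the same dominant anterior–posterior bundles. If those dominate the deep frontal white matter beside the cingulate, reweight the orientation distributions there. Align your volunteers' voxels and orientations, and calculate the across-volunteer standard deviation for each voxel and direction. In native space, divide each amplitude by its deviation, which favors faint but consistent crossings. Retrack with identical settings, inspecting deterministic trajectories against monkey tracing. Support is limited and does not cover multi-tissue deconvolution, so show corrected and uncorrected plates together.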